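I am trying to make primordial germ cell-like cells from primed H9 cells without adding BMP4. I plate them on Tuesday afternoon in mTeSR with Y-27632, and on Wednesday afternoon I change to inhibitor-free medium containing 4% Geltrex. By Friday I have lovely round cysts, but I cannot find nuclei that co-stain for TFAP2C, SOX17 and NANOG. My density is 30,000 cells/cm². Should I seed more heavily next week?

Fate in these cultures is decided by overlay timing. A day's wait gives epiblast-like or amniotic cysts without germ cell-like cells, and heavier seeding will not rescue it.

Keep your density, but add cold-mixed 4% Geltrex in mTeSR 2 hours after plating, including 10 µM Y-27632. Withdraw the inhibitor 24 hours after plating, and replace the overlay daily. On day 3, expect irregular cysts containing amnion-like cells, with a few percent of all cells triple-positive. Two hours is not a proven optimum, so check marker counts against 12- and 24-hour overlays.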